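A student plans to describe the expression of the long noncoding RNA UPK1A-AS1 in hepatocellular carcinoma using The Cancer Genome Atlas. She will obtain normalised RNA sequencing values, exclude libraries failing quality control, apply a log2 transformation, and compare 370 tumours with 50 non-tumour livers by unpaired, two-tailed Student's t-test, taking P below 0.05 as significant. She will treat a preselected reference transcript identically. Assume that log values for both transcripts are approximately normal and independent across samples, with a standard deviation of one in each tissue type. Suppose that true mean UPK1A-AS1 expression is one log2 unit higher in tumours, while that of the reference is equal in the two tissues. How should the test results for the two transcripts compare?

I start with what Student's test was built for: small sets of continuous measurements, such as crop yields, that are independent and roughly normal. Its two-sample form also relies on the groups sharing a variance. Raw sequencing counts often lack these properties, especially for a weakly expressed noncoding RNA with many zeros. Here, though, the log values are stipulated to be approximately normal and independent, with a standard deviation of one in both tissues, so the material has what the method needs.

Could comparing 370 samples with only 50 create significance by itself? Unequal group sizes distort the pooled test when the variances also differ. If the smaller group were appreciably more variable, the larger would dominate the pooled estimate, the standard error would be too small and false positives would rise. With equal variances, that distortion is absent. The imbalance costs some precision compared with an even split, but it neither shifts the expected difference nor inflates the false-positive rate.

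I can then check whether enough precision remains. The standard error of the difference is the square root of (1/370 + 1/50), or about 0.15 log2 units. A true difference of one unit gives an expected t of about 6.6 on 418 degrees of freedom, far beyond the critical value of about 1.97. The observed difference would have to fall below about 0.30 to miss significance, which is more than four and a half standard errors below its true value.

I therefore expect UPK1A-AS1 to be significantly higher in tumours almost without fail. Its estimated difference should usually lie between 0.7 and 1.3 log2 units, about twofold, with P typically of the rough order of one in ten billion. The reference should show a difference within about 0.3 of zero and be non-significant about 95% of the time, leaving the ordinary 5% chance of a false positive.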